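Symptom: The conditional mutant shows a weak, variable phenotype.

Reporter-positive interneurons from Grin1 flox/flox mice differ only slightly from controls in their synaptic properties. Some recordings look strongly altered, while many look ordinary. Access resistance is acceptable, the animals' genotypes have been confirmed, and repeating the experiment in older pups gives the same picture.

Likely cause: Many labeled cells still have receptors, diluting the mean. Among neurogliaform cells, Htr3A-Cre BAC abolishes synaptic NMDA current in roughly a quarter and leaves half with NMDA/AMPA ratios over 1, without improvement by P21. Nkx2.1-Cre removes nearly all of it using the same allele.

Check: These proportions are thinly documented, so establish your own. In every cell, block inhibition and divide pharmacologically isolated NMDA current at +50 mV by AMPA current at −70 mV.

Remedy: Separate cells at the bottom of the age- and lineage-matched control range. Retain high-ratio cells as internal controls.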